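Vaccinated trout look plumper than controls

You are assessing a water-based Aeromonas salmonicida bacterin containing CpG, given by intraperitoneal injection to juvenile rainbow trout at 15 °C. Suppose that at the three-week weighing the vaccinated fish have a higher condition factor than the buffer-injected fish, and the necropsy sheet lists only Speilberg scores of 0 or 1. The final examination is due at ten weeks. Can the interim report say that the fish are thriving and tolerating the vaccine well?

Likely cause: The abdomens may contain fluid. About three weeks after this bacterin is given with CpG, most trout have fluid-distended abdomens while still scoring low. Distension comes with a higher condition factor, probably because the fluid adds weight. The Speilberg scale cannot settle the matter, since it mainly grades adhesions, has no entry for fluid and mentions pigment only at grades 5–6.

What to do:

1. Examine more fish now. The distension is gone by ten weeks, so waiting for the final examination loses the evidence.
2. Take vaccinated, buffer-injected and uninjected fish that have been kept alike, and conceal their groups from the examiner.
3. Write down whether each abdomen is distended, then open it and write down whether it contains fluid. The early fluid seen with bacterin plus CpG is cloudy and white.
4. Inspect the fat beneath the injection site. Single pigment spots are common there at this stage with plain bacterin, even without adhesions, whereas buffer-injected fish lack them.
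5. Give pigment and adhesions one grade each, from 0 (none) to 3 (extensive), beside the Speilberg score. These grades also miss fluid, so they cannot replace step 3.
6. Uncover the groups. If vaccinated fish have extra fluid or pigment with scores about as low as those of the buffer group, the scale has overlooked a reaction.
7. Repeat the examination at ten weeks with both control groups, because occasional spots appear by then after buffer alone.

What to report: Describe the low scores as showing absent or slight adhesions. List pigment, distension and fluid separately for each group and date, and do not present the condition factor of swollen fish as evidence of good growth. Keep any early reaction in the final report even after it clears. Leave the words "well tolerated" out of the interim report, and decide on them once both examinations are complete.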